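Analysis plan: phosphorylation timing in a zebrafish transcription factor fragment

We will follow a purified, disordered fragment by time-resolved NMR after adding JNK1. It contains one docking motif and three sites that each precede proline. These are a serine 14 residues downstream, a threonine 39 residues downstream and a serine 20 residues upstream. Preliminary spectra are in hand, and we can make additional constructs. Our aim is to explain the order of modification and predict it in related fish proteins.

The conventional analysis regresses rate on distance from the docking motif. Here that would mislead, because the near and far downstream sites differ in acceptor and flanks, while the third site differs in orientation. A convincing slope could appear with no real distance effect.

Our working expectation is that downstream order reflects local sequence. Serine should outpace threonine unless the flanks override it, and spacing should contribute little across about 13 to 43 residues. The upstream serine should be strongly suppressed.

1. We will assign resonances with single alanine mutants and convert intensities to occupancies.

2. We will fit p(t) = 1 − exp(−kt) for each site, recording for at least 3/k of the slower downstream site and checking completion. The upstream site will be reported separately, with an upper bound on its rate if necessary.

3. We will separate the causes by exchanging the two downstream segments, shifting the motif while keeping both sites in range, and exchanging only the acceptors. Rates that travel with the segments and survive the shift will indicate sequence control.

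4. If exchanging acceptors does not reverse the order, we will repeat the exchange with equalised flanks.

5. For every construct, we will report r = k_fast/k_slow for the downstream pair. We will also give 1 − 0.1^(1/r), the slower site's occupancy when the faster reaches 90%.

6. We will examine lags and rate changes in the alanine mutants. Only if both are absent will we interpret r/(1 + r) as the fraction modified at the faster of the pair first.

Predictions for related proteins will use orientation first, then acceptor and flanks, and will exclude spacings outside the stated range and other kinases. The underlying evidence is largely from one scaffold, and reports from other laboratories are mixed. Anyone applying this plan should therefore complete step 3 before relying on those predictions.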